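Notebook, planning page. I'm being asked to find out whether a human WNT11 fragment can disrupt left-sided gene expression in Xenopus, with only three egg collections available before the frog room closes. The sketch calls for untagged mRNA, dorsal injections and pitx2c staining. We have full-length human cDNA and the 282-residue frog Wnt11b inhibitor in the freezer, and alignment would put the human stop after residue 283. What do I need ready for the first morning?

Above all, I need the human clone to end at 271. With mRNA delivery in these embryos, the aligned 283 form is weak, while 271 works about as well as the frog inhibitor. Following the sketch could cost me all three collections and leave me wrongly believing that human fragments hardly interfere.

Stopping there removes the conserved cysteine that traditional designs retain, but the human inhibitor works without it. I'll put the stop straight after the native sequence as a precaution. The frog stock stays at 282, because taking 12 residues off that protein reduces its effect.

I need four groups: human 271, frog 282, full-length human WNT11 and an injection control. Each mRNA will be at 70 ng/µl. I'll calibrate the needle to about 7–8 nl and inject each side at the 4–8 cell stage, aiming for dorsal mesoderm. Those are the conditions in which 271 is known to work, so I don't need to spend eggs searching for an endpoint.

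I'll fix at stages 30–32. My score sheet needs columns for left, right, bilateral and absent pitx2c. Full-length protein mainly makes expression bilateral, whereas the inhibitor's most frequent defect is no expression. A single "abnormal" column would erase that difference. Counting misshapen embryos or measuring a fall in a β-catenin reporter won't help either, since the full-length and shortened human proteins both produce those effects.

With the later collections, I'll repeat the groups and attempt rescue by adding full-length mRNA to 271. That needs a range of amounts, because overshooting causes defects too. If inhibition is unexpectedly poor, I'll check protein by western blot and try a higher dose before drawing a negative conclusion, so I should freeze spare embryos from the start.

Today I'll begin cloning human 1–271.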